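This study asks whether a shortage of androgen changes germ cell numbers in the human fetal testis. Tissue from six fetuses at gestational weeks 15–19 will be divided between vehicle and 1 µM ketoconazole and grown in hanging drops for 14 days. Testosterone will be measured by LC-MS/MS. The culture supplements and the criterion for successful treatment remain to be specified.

The base medium will contain no hCG or LH, because hCG stimulation can mask suppression by ketoconazole. A separate arm will receive 1 IU/mL hCG to confirm responsiveness. Medium collected every 48 hours will be pooled per fragment over 14 days, since even unstimulated second-trimester tissue secretes enough testosterone to reveal inhibition this way. Suppression will be calculated as 100 × (1 − treated/same-fetus vehicle mean), and we expect roughly a third or slightly more. Results differ between laboratories, so we will verify suppression with a paired test before interpreting germ cell counts.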